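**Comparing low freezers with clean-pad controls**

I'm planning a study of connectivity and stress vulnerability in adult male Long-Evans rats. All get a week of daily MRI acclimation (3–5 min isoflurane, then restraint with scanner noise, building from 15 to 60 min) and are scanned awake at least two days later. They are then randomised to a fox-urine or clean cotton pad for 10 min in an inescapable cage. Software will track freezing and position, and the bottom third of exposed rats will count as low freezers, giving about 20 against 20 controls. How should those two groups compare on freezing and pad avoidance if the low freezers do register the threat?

The natural expectation is that the low freezers will look much like controls on freezing but stay farther from the pad. Freezing is only one defensive response, and a rat that registers a threat can instead withdraw and keep moving at the far end of the cage.

The freezing comparison is largely set by how you form the group. You are comparing the bottom third of about 60 exposed rats with an unselected set of controls, so their scores could be similar, a little higher if the odour shifts the whole distribution strongly, or even lower. Similar freezing would therefore not mean that they missed the odour. Position is more informative because you did not select on it. Look for a greater mean distance from the pad and less time beside it.

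Could the week of isoflurane, restraint and noise be producing the differences instead? It may well affect some rats more than others and influence which ones freeze. But every rat gets the same preparation before randomisation, so it cannot systematically separate the exposed group from the controls. To mimic avoidance in the selected third, it would have to make the least immobile rats favour the end away from the pad regardless of its scent. General restlessness should spread their time around the cage, with no particular reason to favour that end. The isoflurane itself will have cleared long before testing. Prior stress may thus be one source of the individual variation you want to study, but it is a poor explanation for withdrawal directed away from a scented pad.

The straightforward expectation holds. If the low freezers register the threat, they should freeze at roughly control levels, and well below the high freezers, while spending less time near the pad and keeping farther from it than controls do.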